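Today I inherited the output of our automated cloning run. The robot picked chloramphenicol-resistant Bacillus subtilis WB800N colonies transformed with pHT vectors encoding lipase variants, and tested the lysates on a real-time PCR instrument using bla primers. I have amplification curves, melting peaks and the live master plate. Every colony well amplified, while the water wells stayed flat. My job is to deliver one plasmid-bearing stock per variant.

I should move these constructs into KO7 or, if the host is fixed, see free plasmid on a gel before releasing any stock. WB800N has a pBR322-derived plasmid embedded at ispA, with bla, the ColE1 origin, part of tetA and a cat gene broken by neo. Our instrument would detect bla in the parent too, and water wells cannot reveal that. Selection does not rescue the screen, since the vectors can recombine with this DNA and leave just a marker or an integrated cassette.

KO7 has no such remnants, and deleting wprA would give it the same eight protease deletions. Assuming we have to stay with WB800N, my work goes in this order.

1. I will restreak several candidates per variant and include the untransformed parent in every assay.
2. I will replace the bla primers with a pair spanning a vector-lipase junction. A signal tells me that the cassette is somewhere in the cell.
3. I will patch onto neomycin. Sensitivity suggests that vector cat has replaced the broken copy, but resistant clones could still be integrants.
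4. I will incubate cells with 1 mg/mL lysozyme at 37 °C for 30 minutes and miniprep them.
5. I will load each preparation, uncut and digested, next to its source plasmid. This decides the matter: I need free plasmid and the entire predicted digest, with both absent from the parent.
6. Where there is too little DNA to see, I will transform E. coli and digest several recovered plasmids. I will mark that evidence as weaker, because rare excised circles also transform.
7. I will freeze only the clones that pass, and request another plasmid check after expression or any drop in yield.

I have no measured integration rate to lean on, so one good clone cannot vouch for the plate. If anyone needs to exclude an integrated copy alongside the free one, I will test chromosome-vector junctions or have the genome assembled de novo.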